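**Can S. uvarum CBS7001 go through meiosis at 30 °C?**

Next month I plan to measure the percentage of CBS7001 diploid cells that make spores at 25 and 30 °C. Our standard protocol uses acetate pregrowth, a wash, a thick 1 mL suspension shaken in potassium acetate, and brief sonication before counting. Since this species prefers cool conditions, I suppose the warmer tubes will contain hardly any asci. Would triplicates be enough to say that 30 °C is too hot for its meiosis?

What stands out is that you would be using liquid acetate at 30 °C, which is near this strain's upper limit. There, CBS7001 can almost stop sporulating in liquid while most cells still sporulate on acetate agar. Triplicates could all agree and still lead you to the wrong conclusion. Your control would give no warning either, because the two procedures perform alike for this strain at 25 °C.

Use the plate procedure from beginning to end. Being on agar is the likely source of the benefit, but your pregrowth, washing, cell density or sonication could contribute to the difference, so replace those steps as well.

Start two overnight cultures, each in 5 mL YPD at 25 °C. Collect the cells at 2000 rpm for two minutes and take up each pellet in 450 µL sterile water. Spread 150 µL portions on plates made with 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar. Put three plates at 25 °C and three at 30 °C, and leave them for ten days.

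Do your scoring within three days of the end of incubation. For each plate, suspend a quarter of the lawn in 1 mL water and count 200 or more cells, twice. Your percentage is 100 × asci / (asci + unsporulated cells). Record four-spored asci in their own column, since one-spored and two-spored asci also count toward the percentage and may be plentiful.

Then dissect roughly 24 tetrads from each temperature, because some strains make less viable spores in the heat. This tells you about the spores in complete asci only.

Judge whether 30 °C is too hot from those plate counts, with the 25 °C plates as your control.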